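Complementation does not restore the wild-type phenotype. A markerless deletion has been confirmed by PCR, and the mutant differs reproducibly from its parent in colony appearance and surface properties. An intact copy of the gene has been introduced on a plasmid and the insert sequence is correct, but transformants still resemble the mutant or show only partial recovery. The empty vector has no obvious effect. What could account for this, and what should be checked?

Most often, either the plasmid gives the wrong level of expression or the mutant carries a second change. With a colony and surface phenotype, phase variation deserves particular suspicion. I would consider these causes in order:

1. The gene is expressed too weakly or too strongly. A correct insert can still lack its promoter, ribosome binding site or true start codon, and excess membrane protein can itself disturb the envelope. Check expression by RT-qPCR or western blot, remove any tag, and titrate an inducible promoter or integrate a single copy with its native promoter. Plate with and without selection too, since plasmid loss can look like partial recovery.

2. The mutant picked up a phase switch or secondary mutation. Construction involves several single-colony steps, which can fix an unusual capsule, LPS or fimbrial state. Compare two or three independent deletions with wild-type siblings from the same counterselection, and sequence the parent and mutant, with long reads if possible to catch inversions. If you find a difference, remake the mutant.

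3. The deletion affects a neighbour. Even an in-frame deletion can remove an internal promoter or disrupt translational coupling. Sequence the junction and measure downstream transcripts, then supply the downstream genes or make a smaller deletion.

4. The gene controls a heritable switch. If it encodes a recombinase, for example, putting it back restores switching, but the original mixture of states may take many generations to return, and a plasmid copy may give a different ON/OFF balance altogether. Passage the transformants, look for sectored colonies and compare promoter orientations with the parent by qPCR.

The quickest start is to compare the parent and mutant, each carrying the empty vector or the complementing plasmid, and measure the gene and its downstream neighbour in those cultures. If the plasmid also alters the parent, suspect dosage.

The decisive fallback is to restore the gene at its native locus, with a silent marker mutation. Recovery points to plasmid expression or polarity, whereas a persistent phenotype points to a change elsewhere.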